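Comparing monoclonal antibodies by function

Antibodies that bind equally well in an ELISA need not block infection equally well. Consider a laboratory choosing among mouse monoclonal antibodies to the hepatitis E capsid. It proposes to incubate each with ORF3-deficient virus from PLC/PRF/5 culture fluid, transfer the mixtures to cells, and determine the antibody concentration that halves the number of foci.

The comparison depends on the capsid being accessible. Because ORF3 links capsids to the budding machinery, it is tempting to regard a knockout as naked. PLC/PRF/5 cells nevertheless release it wrapped in a quasi-envelope, and strongly neutralizing sera appear inactive against it. This behavior is established for a genotype 3c start-codon mutant with sera from rabbits and wild boar. The same shielding should be assumed for anti-capsid monoclonals, where it would make potent and useless clones look alike.

The remedy is a bile salt, which removes the membrane and preserves capsid infectivity. The culture fluid is clarified for 7 minutes at 3,220 × g, adjusted to 1% sodium deoxycholate from a 10% (w/v) aqueous solution, and kept at 37°C for 2 hours. It is then ultrafiltered for 10 minutes at 3,320 × g in a polyethersulfone unit with a 50,000 molecular weight cutoff.

The laboratory should titrate the recovered virus for infectivity, expose a constant dose to fourfold dilutions of each antibody, and select the clone that halves the foci at the lowest concentration.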